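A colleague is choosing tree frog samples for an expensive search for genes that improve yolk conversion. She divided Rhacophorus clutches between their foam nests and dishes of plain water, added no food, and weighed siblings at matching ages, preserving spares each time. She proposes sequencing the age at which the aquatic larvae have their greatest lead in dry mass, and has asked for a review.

Picking the widest gap is the natural first move, but it could yield genes that respond to feeding. Larvae can fill their guts in seemingly clean water within two days, while nest siblings still hold only yolk.

She should first dissect spares from both groups, noting yolk, foreign material and feces separately, then choose an age before ingestion begins. If no lead exists by then, she cannot assign the later one to yolk conversion. Support for this concern is qualitative and from one species, so her spares are the test.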